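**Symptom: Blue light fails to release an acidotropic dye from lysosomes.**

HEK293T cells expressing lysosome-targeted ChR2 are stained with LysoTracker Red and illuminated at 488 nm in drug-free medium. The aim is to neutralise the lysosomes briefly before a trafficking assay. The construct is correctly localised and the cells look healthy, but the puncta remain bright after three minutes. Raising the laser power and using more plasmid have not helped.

**Likely cause:** ChR2 may be working normally. Despite its proton conductance, it acidifies lysosomes whose V-ATPase is active, and alkalinises them only if that pump is blocked.

**Fix:** Stop increasing the light and transfect lysosomal NpHR3.0 instead. Activate this chloride pump at 594 nm and monitor lysosomal pHluorin with low-intensity 488 nm excitation. Its signal should increase over one to three minutes, showing a pH rise, though not necessarily neutrality.

**Verify:** This behaviour is only lightly documented, so confirm that reporter cells without opsin stay unchanged under identical illumination before starting the trafficking assay.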